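A greenhouse full of diseased wheat seems to prove that its resistance genes are useless. Yet lines that succumb to bunt fungus after long artificial chilling can resist the same spores outdoors, probably because the chilling weakens certain defences. More generally, defeat under artificial conditions may say little about survival where an organism really lives.

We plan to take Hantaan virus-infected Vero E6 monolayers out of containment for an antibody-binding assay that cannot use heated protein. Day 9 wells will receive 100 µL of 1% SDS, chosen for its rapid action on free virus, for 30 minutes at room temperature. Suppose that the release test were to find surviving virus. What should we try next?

The reagent earned its place under conditions unlike those of its use. Cell-free virus is our greenhouse plant, and virus within a monolayer is the field crop. Screening replacements on suspensions could therefore select another false success. The breeder merely loses a good gene, whereas we could release a pathogen, so a single failure must disqualify a treatment.

Survival would be the expected result, since unheated 1% SDS does not clear these cells. Another harsh denaturant is no sure fix, as 8 M urea can also fail. Mild NP-40 leaves no detectable virus, though the reason is unsettled and local confirmation is essential.

1. Keep all lysates contained, and try 0.5% NP-40 for 30 minutes. Do not swap in Triton.
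2. Use infected cells, the complete buffer, the highest cell load and the lowest volume.
3. Dilute and ultrafilter twice at 100 kDa, with saline-treated infected and spike-recovery controls.
4. Culture for at least 7–9 days, then test supernatants by immunostained plaque assay.
5. Apply for release only if both controls grow and every treated replicate is negative.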